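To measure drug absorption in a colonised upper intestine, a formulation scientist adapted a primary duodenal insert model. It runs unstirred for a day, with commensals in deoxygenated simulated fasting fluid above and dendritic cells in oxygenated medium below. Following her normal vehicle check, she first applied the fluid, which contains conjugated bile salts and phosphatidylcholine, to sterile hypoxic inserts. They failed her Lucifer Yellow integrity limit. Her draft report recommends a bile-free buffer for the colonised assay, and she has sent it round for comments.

Leakage caused by bile and leakage caused by bacteria do not necessarily add together in this type of culture. Either can be severe alone while the combination leaves a tight, living monolayer. Her vehicle check therefore cannot disqualify the fluid for colonised inserts. Removing bile may even spoil the assay, because overgrowing commensals can open the barrier and inflate apparent absorption.

I recommend replacing the check with a drug-free pilot of the whole model, including dendritic cells, the working inoculum and the final oxygen conditions. She should make the fluid at 0, 2, 4 and 8 mM bile salts, always at 4:1 to phosphatidylcholine, and apply each version to colonised and sterile replicates. Sterile inserts in air at 0 and 4 mM will show how much depends on oxygen.

After a day, she should calculate Lucifer Yellow permeability from basal volume × basal concentration / (area × time × apical concentration). Live/dead staining is also needed, as visible confluence does not prove survival. Basal cytokines and strain-specific viability qPCR complete the picture. Any leaky colonised insert needs its inoculation verified, because without live bacteria it faced bile alone.

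The integrity limit should come from the variation among hypoxic inserts that received neither bile nor bacteria, and it should be applied to those that received both. The remaining groups are explanatory and may fail without consequence. She should then use the qualifying fluid nearest 4 mM, without any untested precautionary dilution. Some strains may decline, which is acceptable unless her drug question requires them.

The report should note that this protection rests on little evidence and needs confirming for each donor and consortium. It should not be assumed for fed-state fluids, since bile around 12 mM can damage even colonised cells. Thicker mucus from air–liquid interface culture with vasoactive intestinal peptide may help at higher doses, but it alters bacterial growth and calls for a fresh titration.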